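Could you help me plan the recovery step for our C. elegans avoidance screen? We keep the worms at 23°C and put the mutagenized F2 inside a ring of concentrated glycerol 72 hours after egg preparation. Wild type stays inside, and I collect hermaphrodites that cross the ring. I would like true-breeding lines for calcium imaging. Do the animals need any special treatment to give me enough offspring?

Special handling is useful when hermaphrodites are chosen around adult Day 4, after most of their own sperm are spent. That is when a brief, early FUdR exposure and later mating with young males are worth arranging. At 72 hours and 23°C, yours are Day 1 adults and remain self-fertile, so ordinary recovery will do.

1. Pick the escapers promptly, and place each on a separate seeded, drug-free NGM plate.
2. Allow them to self-fertilize, and note their source pools so that you can recognize possible siblings.
3. Test each brood at the same age with fresh rings, running wild type in parallel to confirm that the barrier works.
4. Discard lines that behave normally. Where only part of a brood escapes, single those animals and retest their offspring.
5. Freeze the lines that breed true, and backcross them before introducing your calcium reporter.

Collect more candidates than you need, since some worms cross by chance and others carry unrelated mutations that reduce fertility.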